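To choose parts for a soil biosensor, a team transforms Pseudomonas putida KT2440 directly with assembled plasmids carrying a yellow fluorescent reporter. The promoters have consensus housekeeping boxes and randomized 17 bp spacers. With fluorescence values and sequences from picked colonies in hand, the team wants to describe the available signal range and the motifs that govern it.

Let f(x) be the fraction of assembled variants with strength x, and s(x) their relative chance of forming colonies. Picked clones follow f(x)s(x)/S, where overall survival S is the sum of f(x)s(x). Wherever s is zero, no amount of picking reveals those strengths. Most variants can thus disappear behind a plausible ceiling. Reducing translation need not restore them if transcription does the harm.

Colony yield is proportional to S. For harmless inserts S is near one, so S ≈ library yield/control yield. Measure this using promoterless and suboptimally spaced libraries, in replicate, with matched DNA and competent cells.

Similarly, a motif with starting frequency p appears at p × Sm/S, where Sm is its carriers' survival. A motif that protects cells by dampening transcription therefore becomes enriched. Sequence several dozen clones per library, estimating p from the promoterless set. Unbiased synthesis gives 1/4^k for k fixed bases.

Evidence for such losses comes from E. coli, so these comparisons must settle the matter here. If they indicate selection, the observed maximum is only a lower bound.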